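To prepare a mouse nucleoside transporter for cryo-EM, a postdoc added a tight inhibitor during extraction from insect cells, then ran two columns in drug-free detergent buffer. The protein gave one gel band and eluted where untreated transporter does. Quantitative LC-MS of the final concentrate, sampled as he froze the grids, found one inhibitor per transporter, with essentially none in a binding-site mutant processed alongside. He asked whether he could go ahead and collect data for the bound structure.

He can go ahead. Adding inhibitor only at extraction causes trouble when its retention is assumed from behavior in energized membranes. Even a nearly irreversible compound may fail to bind in lysate or disappear during drug-free columns. The remedy then is to dose purified protein, which may bind without any gradient, starting at 100 µM in molar excess for two hours on ice.

Here, retention was measured in the material that went onto the grids. There is one inhibitor per transporter after every washing step, and the mutant shows that it is not simply riding along in detergent micelles. A further dose has no empty sites to fill.

There is also no larger species to explain. A drug-induced shift would have needed identification, since a captured host complex can pass for a bound oligomer. His unchanged elution and single band give no reason for that investigation.

My review therefore recommends the ordinary workflow.

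1. Screen the existing grids for thin ice, well-separated particles and a range of views.

2. Collect movies from the best grid, correct for motion and estimate the contrast transfer function.

3. Pick and classify particles, generate an initial reconstruction, and refine it. Alignment may be difficult for such a small protein, so confirm that helices and pocket side chains are resolved.

4. Build the protein first, allowing the map to determine its conformation.

5. Fit the inhibitor into the remaining pocket density, and check its geometry and contacts.

6. Validate the model against the half-maps, and report the LC-MS measurement with the structure.

Labs have had mixed results carrying ligands through purification, so he should check occupancy again if he changes the compound, construct or detergent. For this preparation, that question has already been answered.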